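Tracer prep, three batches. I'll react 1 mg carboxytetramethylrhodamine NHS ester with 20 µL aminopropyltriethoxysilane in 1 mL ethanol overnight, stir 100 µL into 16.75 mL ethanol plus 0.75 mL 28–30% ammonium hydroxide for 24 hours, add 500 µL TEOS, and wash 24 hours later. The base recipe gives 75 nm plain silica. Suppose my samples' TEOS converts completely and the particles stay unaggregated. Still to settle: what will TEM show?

The size depends on whether the label changes the number of particles formed, since complete conversion fixes the total amount of silica. The labelling mixture contains roughly 1.9 µmol of dye and 85 µmol of aminosilane. Transferring a tenth delivers about 0.19 µmol of dye and 8.5 µmol of aminosilane, against 2,240 µmol of TEOS. These are approximately 0.008 and 0.4 mol%, so the added mass is negligible.

Nucleation is the more credible concern, because the aminosilane has 24 hours to hydrolyse and could form oligomers that act as seeds. Diameter varies with the inverse cube root of particle number, so shrinking from 75 to 60 nm would require about twice as many particles. At only 0.5 mM, however, this trifunctional silane should remain mostly monomers and small oligomers. These would join the far more abundant TEOS-derived primary particles, whose aggregation and colloidal stability largely set the final number.

The amine could also alter catalysis or surface charge, but it is outnumbered more than a thousandfold by roughly 0.6 M ammonia. Its groups are mostly unprotonated in this medium and are diluted throughout the growing silica. A shift of several nanometres is possible, but a substantial change is unlikely.

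TEM should therefore show solid, roughly spherical, fairly uniform particles about 75 nm across in all three batches, comparable to plain silica within ordinary batch variation of roughly 10 nm. The dye will give no visible contrast or distinct core.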